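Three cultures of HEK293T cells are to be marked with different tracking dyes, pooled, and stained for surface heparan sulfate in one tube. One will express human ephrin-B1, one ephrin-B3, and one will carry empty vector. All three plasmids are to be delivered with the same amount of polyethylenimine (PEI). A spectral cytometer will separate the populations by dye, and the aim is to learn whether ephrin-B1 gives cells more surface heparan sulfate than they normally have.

**1. If the ephrin-B1 population is brightest, has the aim been met?**

No. PEI transfection lowers surface heparan sulfate staining in HEK293T cells, and ephrin-B1 gives more signal than mock or ephrin-B3 against that low baseline. A protein that merely counteracts PEI would beat both controls without lifting staining above normal. Pooling removes differences in staining between tubes, but the baseline has fallen before the cells are mixed. Equal PEI doses just leave both controls low.

**2. How should the experiment be run?**

The essential change is to deliver all three plasmids with Lipofectamine. Ephrin-B1 is expressed similarly with either reagent, and bench observation is that Lipofectamine leaves staining at the untreated level. Add untreated cells as a fourth population, and set aside separate samples to measure protein expression.

Label the populations with dyes that can be resolved from FITC, and pool them in PBS with 1% BSA. Incubate with the anti-heparan sulfate antibody 10E4 at 10 μg/mL for 30 minutes at 4 °C, wash, and stain with FITC anti-mouse IgM. Give another portion of the pool secondary antibody alone. Acquire at least 20,000 viable cells from each population, and compare each construct with both the mock and the untreated cells.

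**3. Must you know how PEI lowers the signal before drawing a conclusion?**

You need not. PEI is a polycation that binds heparan sulfate. It probably drives endocytosis of the proteoglycans, although leftover polymer could instead hide the chains from the antibody. Staining measures accessible epitope and cannot establish turnover, but replacing the reagent works in either case.

Credit a protein with an increase only if it holds without PEI. Here, expect ephrin-B1 to overlap the mock and untreated populations. With its expression confirmed, report that overlap as no increase in surface heparan sulfate staining.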